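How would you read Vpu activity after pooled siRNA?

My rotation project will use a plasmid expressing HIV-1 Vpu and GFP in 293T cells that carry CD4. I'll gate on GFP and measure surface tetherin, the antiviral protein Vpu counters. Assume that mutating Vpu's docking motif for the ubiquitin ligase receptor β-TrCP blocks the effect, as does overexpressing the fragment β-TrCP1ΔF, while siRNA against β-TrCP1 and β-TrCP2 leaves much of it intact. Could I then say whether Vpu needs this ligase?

You could say that it needs the motif. The mutation removes that site and the fragment occupies it, so their agreement amounts to one finding.

The siRNA result wouldn't show independence either. Tetherin antagonism survives siRNA against both paralogs in 293T and TZM-bl cells. However, stable knockdown severely impairs it in 293T cells, and double knockout in 293FT cells brings it down to about the mutant's level, with β-TrCP2 restoring it. Why results differ between labs is unsettled, so work through this in your own cells.

1. Silence each paralog alone and both together. Give 50 pmol of each siRNA on two consecutive days and harvest 48 hours later. Measure depletion, ideally as protein, and confirm that a known ligase-dependent process fails.
2. Include wild-type Vpu, motif mutant and GFP-only vector under every treatment, including control siRNA. Divide each reading by the GFP-only value for that treatment, because knockdown can move the baseline.
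3. Measure tetherin function, surface level and total amount separately. Knockdown can halt tetherin depletion while only weakening surface removal.
4. If wild type drops to the mutant's level, confirm by rescue with siRNA-resistant β-TrCP. If it stays above, report "persists after knockdown" with the size of the difference. Even a failed control process doesn't make that independence.
5. For persisting activity, try double knockout with β-TrCP2 add-back first. This is the step most worth your time. Run all three plasmids again, since any activity that the mutant shares doesn't depend on the motif.

If wild type still beats the mutant in verified knockouts, report support for a ligase-independent role of the motif. If the two become equal and add-back separates them again, report that the motif-dependent activity requires the ligase in your cells.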